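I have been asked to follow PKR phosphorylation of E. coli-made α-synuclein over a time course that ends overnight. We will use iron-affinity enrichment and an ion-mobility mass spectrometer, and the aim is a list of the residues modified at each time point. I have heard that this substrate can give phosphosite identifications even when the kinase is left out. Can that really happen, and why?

Yes. After overnight incubation, about half the sites seen with PKR also turn up, intermittently, with ATP alone. I can't say why: the bacteria, a contaminating kinase, carryover or misassigned spectra could each be responsible. Experience varies between labs, so I need to test our batch on our instrument. Each time point gets three reactions with PKR and three with ATP only, processed identically. If the latter show sites, I'll start by crediting PKR only where normalised peak areas rise reproducibly beyond replicate scatter. The rest I'll record as possible targets.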